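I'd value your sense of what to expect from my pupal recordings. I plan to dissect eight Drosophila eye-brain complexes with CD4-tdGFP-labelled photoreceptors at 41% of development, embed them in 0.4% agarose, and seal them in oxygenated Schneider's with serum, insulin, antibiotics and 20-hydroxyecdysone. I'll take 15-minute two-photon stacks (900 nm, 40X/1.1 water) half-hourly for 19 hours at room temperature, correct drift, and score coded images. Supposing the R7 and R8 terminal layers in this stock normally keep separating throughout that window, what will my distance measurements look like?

Pupal development takes roughly 100 hours at 25 °C and longer in a cooler room, so 19 hours should carry your brains from 41% to somewhere around 55–60%. Oxygenated medium with serum, insulin and ecdysone is suitable for that span, and keeping the eye attached preserves the photoreceptors whose terminals you're following.

The scanning gives me a moment's pause, since 38 stacks add up to about nine and a half hours of laser time. Could that heat or damage the tissue enough to stall separation? Water absorbs weakly at 900 nm, and at the few tens of milliwatts or less that a bright membrane label usually needs, I'd estimate warming of under a degree. That dissipates in seconds, so it won't accumulate between stacks. Excitation is confined to the moving focus, each terminal is illuminated for only a tiny fraction of each stack, and the medulla lies away from the eye pigment that would absorb strongly. At ordinary imaging power, you may see some dimming, but that won't shift the positions of the layers.

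Drift moves both layers together, so it largely cancels in the distance, while filopodial movement will add some jitter between frames. The eight brains will also differ a little in starting gap and rate. Expect the R7–R8 distance to increase gradually across the recording, by very roughly a few micrometres, following the normal separation at a room-temperature pace.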